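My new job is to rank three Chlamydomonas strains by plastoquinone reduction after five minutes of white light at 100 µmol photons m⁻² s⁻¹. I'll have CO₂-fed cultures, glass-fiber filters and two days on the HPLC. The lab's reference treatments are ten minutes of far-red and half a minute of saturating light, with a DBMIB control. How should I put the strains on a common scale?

The tempting yardstick is made in half a minute, but what I'm measuring takes five. Anything that seeps slowly into the responding pool will be counted in the longer measurement and left out of the yardstick.

For me, that would be stored plastoquinone, which probably exchanges with the photoactive pool in sustained light. A strain with more accessible stores might then appear to have more reduced thylakoids. And if I stopped the scale at 100%, all three might falsely tie.

DBMIB won't rescue this, since it only supports saturation of the fast pool. Chlamydomonas can go from about half its total reduced in the reference to about two-thirds under light like mine, though my strains may differ.

I'll therefore rank them on F, the reduced fraction of total plastoquinone. That means splitting each extract, reducing one part with 5 mM NaBH₄, and taking the untreated-to-treated plastoquinol ratio. Each strain gets its own references and identical timing. The normalized value goes in a later column, headed "index" and free to pass 100%, with reference errors carried through because its denominator is only around 0.3.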